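A ratio misleads when treatment changes its denominator. Lipid analysts, for example, divide the messenger PIP2 by its precursor PI to allow for cell number. Silencing the enzymes that produce PIP2 can lower both lipids, so a depleted cell looks normal. The fall in PI is unexplained.

In bacteria, promoters are rated against a standard called J23101. Switching on the regulator LuxR can turn that standard down, also by unknown means, while the cells grow normally. The test promoter is then credited with strength that it lacks.

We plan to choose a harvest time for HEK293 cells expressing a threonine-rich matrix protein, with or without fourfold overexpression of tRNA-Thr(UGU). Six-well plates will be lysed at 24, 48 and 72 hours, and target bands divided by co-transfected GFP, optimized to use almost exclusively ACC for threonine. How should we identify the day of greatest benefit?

This schedule rests on a reference made by the machinery under treatment, so a peak could reflect movement in either half of the fraction. GFP serves as PI and J23101 do, except that it goes up. Benefits will look too small, and if GFP's gain varies with time, the wrong day may win.

Whatever decoding rules suggest, this scarce tRNA increases optimized GFP in HEK293 cells with scarcely a matching codon present. At each time, therefore, divide the target by total protein, then by the corresponding value without added tRNA. Plot GFP's fold change separately, calculated the same way. Average independent transfections, and choose the day when the target's own fold change is greatest.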